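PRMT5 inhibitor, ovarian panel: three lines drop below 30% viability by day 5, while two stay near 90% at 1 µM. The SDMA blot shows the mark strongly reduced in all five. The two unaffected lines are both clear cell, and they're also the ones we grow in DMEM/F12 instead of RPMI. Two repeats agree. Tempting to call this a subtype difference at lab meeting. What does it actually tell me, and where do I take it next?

It tells you that the drug inhibits PRMT5 in all five lines, but two tolerate that for five days. Subtype and medium are completely confounded, so I'd present it as differential sensitivity despite target engagement, with clear cell identity as one hypothesis.

Check doubling times first, because PRMT5 inhibitors need several divisions to act and slow lines can look resistant. Then adapt both clear cell lines to RPMI and at least one sensitive line to DMEM/F12 for two or three passages, using the same serum. Run full dose curves in both media, with a day 0 reading and endpoints at days 5 and 10, replenishing drug every three or four days and keeping controls subconfluent.

If sensitivity follows the medium, you have a culture effect. If the clear cell lines catch up by day 10, they are just slower to respond. If they stay resistant in both media after comparable doublings, the difference is probably intrinsic, and you can test more lines of each subtype.

Before lab meeting, look up MTAP and TP53 status in DepMap. MTAP loss could explain the split, particularly with an MTA-cooperative inhibitor, and p53 status often tracks ovarian subtype.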